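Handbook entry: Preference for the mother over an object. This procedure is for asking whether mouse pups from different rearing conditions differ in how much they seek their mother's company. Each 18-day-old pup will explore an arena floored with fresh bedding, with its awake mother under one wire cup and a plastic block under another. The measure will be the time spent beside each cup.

At about 13 days, most mouse pups tested with an anesthetized mother freeze on clean bedding, according to bench experience, so soiled home-cage bedding is usually worth adding. Your pups are 18 days old and choosing between an awake mother and an object. In this test they explore and prefer her without that addition.

1. Alternate the mother's side, so that side bias cannot mimic preference.
2. Compare times at the cups with litter accounted for, because littermates are not independent.
3. Clean the arena between pups to remove scent trails, and use fresh bedding as planned.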